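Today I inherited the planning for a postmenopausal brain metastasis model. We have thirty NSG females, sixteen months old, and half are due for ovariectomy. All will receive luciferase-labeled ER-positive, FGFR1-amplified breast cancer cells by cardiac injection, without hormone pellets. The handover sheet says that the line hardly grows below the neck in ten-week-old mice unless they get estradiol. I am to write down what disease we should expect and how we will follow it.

That sheet describes young hosts, so I cannot borrow its forecast. Old mice can sustain metastases from such cells in both body and brain without estradiol, and removing the ovaries is unlikely to prevent it. I will plan for extracranial disease in most or all animals in both halves. That means quantifying head and body separately each week, writing humane endpoints for systemic burden, and allowing for mice reaching them before their brain lesions mature. Few lines have been examined this way, so I will check ours in several aged animals first.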